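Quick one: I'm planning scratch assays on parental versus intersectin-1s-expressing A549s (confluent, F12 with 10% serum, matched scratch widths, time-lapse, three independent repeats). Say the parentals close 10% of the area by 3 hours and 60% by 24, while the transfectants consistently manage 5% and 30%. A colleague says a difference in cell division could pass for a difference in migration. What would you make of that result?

The obvious reading is that the intersectin-1s cells migrate into the gap at about half the parental rate.

Your colleague is right that division can help fill a scratch, especially in 10% serum, so slower growth in the transfectants could look like slower movement. For that to explain your result, though, the difference would have to develop on the timescale of the cell cycle. A549s double roughly once a day, and more slowly when confluent. In 3 hours, at most about a tenth of the cells will divide, and each division initially just splits one cell into two smaller ones. Closure that early comes overwhelmingly from edge cells spreading and crawling, so even a sizeable growth difference would be very unlikely to halve it.

If division were driving the effect, you would expect the lines to start out together and separate later. Yours would already differ twofold at 3 hours and still differ twofold at 24, with no sign of a growing advantage. The early difference is only five percentage points, but matched widths, time-lapse tracking and agreement across three repeats make it credible. Division may add to the area covered by 24 hours, but you don't need it to explain the difference between the lines.

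The migration reading holds. I'd report that the transfectants migrate about half as fast in this assay, and show the early time course alongside the 24-hour values.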